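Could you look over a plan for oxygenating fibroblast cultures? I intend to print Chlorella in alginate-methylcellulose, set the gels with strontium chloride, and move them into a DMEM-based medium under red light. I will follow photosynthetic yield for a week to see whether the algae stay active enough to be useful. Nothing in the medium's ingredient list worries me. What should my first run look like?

Use it to test how the gels enter that medium. One Scenedesmus strain, in the same kind of strontium-set ink, fails to grow and loses measurable photosynthesis within four days of going directly into an RPMI blend. It looks fine initially, and most ingredients seem compatible, so your ingredient list offers little reassurance. Five minutes in its own TRIS-phosphate medium straight after crosslinking prevents the failure, whereas a quick rinse saves only about a fifth of normal yield.

Whether Chlorella in DMEM behaves likewise is an open question. Crosslink one batch without fibroblasts and divide it into three groups of at least three gels. Send one directly into your DMEM medium. Immediately submerge another in Chlorella's own medium for five minutes before transfer. Keep the third in algal medium throughout.

Compare greening and yield on days four and seven. If the third group fails, fix the culture and repeat. If it alone grows, investigate the DMEM medium. If both transferred groups grow equally well, transfer directly. If the soaked gels do better, soak every batch.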